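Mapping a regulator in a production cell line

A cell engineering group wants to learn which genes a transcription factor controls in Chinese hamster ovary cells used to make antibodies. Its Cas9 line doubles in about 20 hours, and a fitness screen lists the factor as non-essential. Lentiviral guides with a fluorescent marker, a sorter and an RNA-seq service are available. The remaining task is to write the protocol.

The most consequential choice is the harvest day. Allowing a week or two for editing to finish seems prudent, yet a broad response can arise on days 3–5 and disappear by about day 7. Possible reasons are overgrowth by functional cells and compensation within the knockouts. A fitness screen can miss both.

1. **Run a pilot.** Sample days 2, 3, 4, 5 and 7, each with its own controls. Guides take about a day to be expressed, after which existing protein must decay.
2. **Monitor the population.** At every harvest, record frameshifts or protein loss, and the marker-positive fraction relative to a Cas9-free culture. A signature that fades as frameshifts decline suggests selection. One that fades while protein stays absent suggests compensation.
3. **Take the first reproducible day, before dropout.** If no pilot is possible, use day 4, or day 2 for an essential gene.
4. **Allow for dilution.** Sorted cells are still a mixture. With a null fraction f and an r-fold change in null cells, the pool changes about (1 − f + fr)-fold. A fourfold decrease thus reads as a 30% drop at f = 0.4. Use three separate guides, eight replicates of a few hundred sorted cells, and both non-targeting and safe-locus cutting controls. Accept genes with FDR below 0.1 and absolute log2 fold change above 0.2.
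5. **Confirm the signature.** Fold changes should correlate between guides, adjacent days and an independent experiment.

A nearly empty list from a late harvest is inconclusive until days 3–5 have been examined. Late samples do suit questions about the adapted state, although they favour indirect effects, and even early targets need not be direct.

These timings rest on limited evidence, and experience differs between laboratories, so let the pilot decide. Stable proteins, slower division and other delivery methods all move the window.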